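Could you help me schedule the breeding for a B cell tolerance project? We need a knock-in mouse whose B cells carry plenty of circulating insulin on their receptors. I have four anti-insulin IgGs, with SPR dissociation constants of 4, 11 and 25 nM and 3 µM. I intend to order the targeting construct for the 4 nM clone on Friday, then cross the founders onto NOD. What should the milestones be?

Make clone selection your first milestone, and hold the order. Soluble IgG affinities this close can misrank membrane receptors, even with monomeric insulin and equal expression.

Express the candidates as surface IgM in B cells, and gate on matching receptor levels. Titrate insulin, including mouse insulin, and divide each background-subtracted signal by its saturating value. Then chase labeled insulin with excess unlabeled insulin to measure retention. Choose the highest occupancy near physiological concentration, supported by half-life. Evidence for reversals is limited, so your favorite may still win. Confirm insulin capture by transferred cells in NOD hosts, then order and breed.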